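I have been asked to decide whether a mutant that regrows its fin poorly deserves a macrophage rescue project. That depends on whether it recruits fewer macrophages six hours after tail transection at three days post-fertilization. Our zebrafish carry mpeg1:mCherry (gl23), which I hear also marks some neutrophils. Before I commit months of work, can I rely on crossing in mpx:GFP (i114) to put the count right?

Yes, these are the very lines, age and injury for which the correction holds. At such wounds, cells filled evenly with both colors are neutrophils. They move like neutrophils, and blocking neutrophil-recruiting chemokine receptors reduces their numbers while sparing macrophages. I should expect them to be around a seventh of all labeled cells. With red alone, a shortage of them could pass for a modest macrophage defect and send me off rescuing the wrong cell type.

So I'll breed mutants and controls with both reporters and take two-color stacks through the entire tail. Single-reporter siblings will give me thresholds and a bleed-through check. From the end of the vascular loop to the cut, I'll go slice by slice, pulling apart overlaps and tallying red-only (R), green-only (G) and evenly double-colored cells (D). A green speck inside a red cell leaves it in R.

Each larva then has R macrophages and G + D neutrophils, and I'll note D/(R + G + D) for each genotype. I'll recommend the rescue project only if R is lower in the mutants.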